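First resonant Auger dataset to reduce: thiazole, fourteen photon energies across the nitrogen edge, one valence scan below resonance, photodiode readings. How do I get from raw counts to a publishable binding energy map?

Normalise each spectrum, convert it to binding energy, then stack. Start by inspecting individual sweeps, rejecting spikes and correcting drift before summing. Divide by total dwell time per point, pressure if logged, and photon flux. For flux, subtract the photodiode's dark current, then divide by its responsivity in A/W and the photon energy. Propagate Poisson errors from the raw counts.

Calibrate photon energy against a reference such as the lowest vibrational peak of the nitrogen gas resonance, near 400.87 eV. Binding energy is photon energy minus kinetic energy, plus an offset fixed by matching your below-resonance scan to thiazole's published first ionisation energy. Apply that offset throughout, since aligning every slice can hide real vibrational changes. Without a photon reference, match your integrated yield to a published absorption spectrum.

If drift or changed analyser settings force you to align slices, overlay each on the below-resonance scan and choose the valence band whose shape changes least. Match its prominent peak to the same peak in that scan, since even a sharp first-band origin can become unidentifiable on resonance.

Rebin onto a common grid near your original step size. Plot fourteen unsmoothed strips at their true photon energies, with one colour scale and the integrated yield alongside. Show the below-resonance scan above, and put any subtraction of it in a separate panel. State the resolution, references and uncertainties in the caption.

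As a final check, participator bands should stay at roughly constant binding energy, while normal Auger features run diagonally. A sharp line moving towards lower binding energy is probably nitrogen 1s ionised by second-order light.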